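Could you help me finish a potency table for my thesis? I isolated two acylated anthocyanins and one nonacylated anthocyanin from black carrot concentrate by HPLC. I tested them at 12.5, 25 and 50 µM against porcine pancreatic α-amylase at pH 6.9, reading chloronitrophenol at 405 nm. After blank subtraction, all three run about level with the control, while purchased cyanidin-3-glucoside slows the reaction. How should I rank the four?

The usual approach is to rank by blank-corrected slope, but that could label real inhibitors inactive. Black carrot isolates can inflate apparent chloronitrophenol release enough to erase the roughly 10–25% inhibition expected at 25 µM. One unproven explanation is that co-purified material strengthens the product's absorbance. Enzyme-free blanks contain no product and would miss that. Findings differ among labs, so test your isolates as follows, giving priority to the calorimetry.

1. Verify each stock's anthocyanin concentration and equilibrate at pH 6.9 for an hour. Keep optical work at or below 50 µM, above which pigment absorbance overwhelms the signal.
2. Prepare chloronitrophenol standard curves with and without each isolate at matched pH. If slopes differ, convert each rate with its matching slope. This remedy is unvalidated, so continue whatever it shows.
3. Load an isothermal titration calorimeter with 1 mM substrate, with or without 100 µM isolate, at 37 °C. Run cyanidin-3-glucoside at the same concentration, using identical enzyme, substrate and pH.
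4. Inject enzyme once, to about 5 nM. Record baseline-corrected power P(t) until it returns to baseline, adjusting the enzyme amount across the series so that inhibited runs finish.
5. Integrate to get cumulative heat Q(t) and total heat Qtot. Check that each total is close to the control's.
6. With S0 as starting substrate concentration, calculate v = S0 × P(t)/Qtot and S = S0 × (1 − Q(t)/Qtot), then plot v against S. An inhibitor lowers initial power and prolongs the reaction.
7. Repeat at 25 µM, since inhibition at 100 µM could simply reflect the higher dose. If only calorimetry shows inhibition at 25 µM, build your table from it.

Don't presume that the acylated isolates will be strongest. Also, a comparison at one concentration supports a ranking, but gives neither inhibition constants nor a mechanism.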